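To model brain vessel malformations, researchers deliver a mutant gene to newborn mice, hoping for a few lesions. Doses that look low by gene-delivery standards give dozens, probably because those standards aim to reach many cells, while lesions need only rare events.

I also read that a faster calcium indicator can give smaller peaks in visually stimulated neurons, probably partly because it fades sooner, so inherited norms make healthy mice look impaired. Both expectations carry over numbers from a different class.

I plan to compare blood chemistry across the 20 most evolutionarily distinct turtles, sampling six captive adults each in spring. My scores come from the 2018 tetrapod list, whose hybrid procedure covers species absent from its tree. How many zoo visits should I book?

My itinerary rests partly on numbers borrowed from other species. Borrowing makes unknown cases resemble known ones, and unsequenced turtles probably aren't typical of sequenced ones, any more than the new indicator is of the old. This hybrid averages about right for randomly removed species, yet appears to inflate many turtles, so I could visit the wrong animals.

I shouldn't rank imputed scores as equal to tree-derived ones, which can hold up well. Labs' results differ, so I'll check by fixing the best dated molecular topology, constraining missing species to their genus or family, and sampling complete trees. I'll calculate fair-proportion distinctiveness on each, and book visits for the 20 highest medians.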